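# Depriving fly larvae of protein on concentrated sucrose also makes them thirsty

Fly larvae kept on 20% sucrose for 90 minutes drink about twice as much water as fed larvae. They also eat more yeast and crawl faster and straighter, but the yeast appetite does not show that protein hunger drives the crawling. After 15 minutes on plain water, crawling returns to about fed levels without any protein.

Thirst is the likely reason for the faster crawling, as 20% sucrose (200 g/L, or 0.58 M) probably draws water from their tissues. The water rescue is not a like-for-like comparison, because it also ends sugar exposure and adds handling and time. Sugar load could therefore drive the crawling, or handling could slow it. Protein hunger may also act together with thirst. Your best bet is to treat these larvae as both thirsty and protein-deprived, and to build a water rescue into the experiment.

1. Keep larvae on standard food, paper soaked in 20% sucrose, or water-soaked paper for 90 minutes. Keep rinses brief and uniform as a precaution against rehydrating them.

2. Measure water and yeast intake in separate 15-minute dye assays. Expect both deprived groups to eat more yeast and crawl faster, but only the sucrose group to drink more.

3. Include complete food containing 20% sucrose. Yeast intake stays normal on this diet, which ties the extra appetite to missing nutrients.

4. Before attributing a behavior to protein hunger, split one sucrose-treated batch onto water or fresh 20% sucrose for 15 minutes, with identical rinses, and measure that behavior beside equally handled fed larvae. Recovery only on water points to water balance or sugar load, recovery in both groups points to handling or time, and recovery in neither makes a protein rescue the next thing to try.

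A non-nutritive solute cannot replace this check. Sucralose at 23.2% has similar osmolarity and also increases crawling, but given alone it starves larvae, which itself speeds them up.

These effects hold for foraging third-instar Drosophila melanogaster after 90 minutes on 20% sucrose, and the water rescue applies to unstimulated crawling. Check before relying on it for yeast intake, sensory responses, neural activity, other concentrations or durations, or adults. Yeast intake remains a reasonable measure of protein appetite. Hunger also remains the natural reading for larvae starved with water available, which drink normally and slow down when refed.

By default, measure drinking alongside yeast intake and give each behavior its own rescue test. Report faster crawling on sucrose as likely to involve thirst, and report yeast appetite as a separate result.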